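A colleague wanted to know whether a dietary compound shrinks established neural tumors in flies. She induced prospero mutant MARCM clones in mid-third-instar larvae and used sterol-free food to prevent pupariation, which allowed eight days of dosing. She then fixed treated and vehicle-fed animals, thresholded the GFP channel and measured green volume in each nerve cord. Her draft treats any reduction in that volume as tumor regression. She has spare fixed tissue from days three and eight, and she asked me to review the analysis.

The draft cannot yet claim regression. After about a week in larvae that cannot pupariate, late-induced prospero neuroblasts become quiescent-like, and many lose GFP while keeping Miranda. A compound that merely encouraged this state could appear to clear tumors.

The essential repair is to find the cells without the reporter. She should stain the spare tissue for Miranda, GFP, DNA and phospho-histone H3, then image whole cords. In the Miranda channel, she should outline each contiguous three-dimensional cluster of excess neuroblasts and count every member, accepting nuclear staining. Normal neuroblasts can be excluded by their solitary, stereotyped positions in controls of the same age and diet.

She should then divide GFP-positive cluster neuroblasts by all cluster neuroblasts for each treatment and day. The vehicle fraction cannot correct the treated group, because the compound might alter labelling.

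Steady Miranda counts with a declining fraction mean label loss. Declining Miranda counts call for death and differentiation assays. Since this cluster definition lacks independent lineage validation, she should confirm that uninduced larvae have no clusters.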